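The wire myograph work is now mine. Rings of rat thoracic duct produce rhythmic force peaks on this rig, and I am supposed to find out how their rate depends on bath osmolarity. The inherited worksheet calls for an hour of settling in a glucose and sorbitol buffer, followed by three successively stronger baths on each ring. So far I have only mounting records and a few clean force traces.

Counting force peaks still means measuring lymphatic rhythm, so the solute matters. Sorbitol can nearly halve frequency in rat diaphragm vessels at unchanged osmolarity. Our staircase would raise its dose and osmolarity together, and percent-of-baseline values wouldn't untangle them. I'll switch to mannitol, though thoracic duct needs its own validation.

First I'll test our glucose against about 5 mM and pick a level that doesn't depress the rate. Then, at equal osmolarity, I'll record 5 minutes with glucose alone and 20 with part replaced by mannitol. However long those rings match glucose-only rings is my allowance. Diaphragm manages about 20 minutes, so an hour's settling in mannitol could exhaust it.

That means settling in glucose-only buffer, taking a 5-minute mannitol baseline and giving each ring a single challenge within the allowance. Salts and glucose stay fixed across recording baths. Millimolar mannitol roughly equals target minus measured base osmolarity, which I'll verify by osmometer. I'll score each minute against baseline and parallel mannitol controls, reporting both peak and late rates.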